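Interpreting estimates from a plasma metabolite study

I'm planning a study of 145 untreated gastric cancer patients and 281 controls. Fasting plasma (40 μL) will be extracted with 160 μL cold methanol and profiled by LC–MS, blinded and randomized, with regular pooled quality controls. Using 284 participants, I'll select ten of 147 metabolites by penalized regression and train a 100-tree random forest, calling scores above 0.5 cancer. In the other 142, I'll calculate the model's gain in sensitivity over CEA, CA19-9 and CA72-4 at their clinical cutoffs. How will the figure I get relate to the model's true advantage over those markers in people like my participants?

I start with whether anything makes the test result optimistic. Selecting ten metabolites from 147 and fitting a forest will overfit the training data somewhat, but both steps use only the 284 training participants, and the 0.5 threshold is fixed in advance. With a random split, the other 142 give an honest test of that fitted model. Blinded, randomized runs with pooled controls also make instrument drift an unlikely source of separation.

Next I ask whether the model could gain sensitivity merely by calling more people positive. The clinical cutoffs typically give roughly 90 to 95% specificity or better for each marker, and less when any positive marker counts, while each detects only a minority of gastric cancers. To manufacture a gain of several tens of points without better discrimination, the forest would have to flag perhaps a third or more of the controls. That seems unlikely, because controls make up two thirds of its training data and majority voting tends to favour that class. A modest specificity difference could matter if the gain is small, but the roughly 94 test controls will show this directly, so I would report specificity alongside it.

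That leaves precision. Sensitivity depends only on the cancer cases, of which the test set will contain about 48, so each patient is worth about two percentage points. If the model and a marker disagree on around half of them, the paired difference has a 95% interval of roughly 15 to 20 points either way.

I therefore expect the figure to be an approximately unbiased estimate of this model's true sensitivity advantage, at the stated cutoffs, in people like these participants. It is about as likely to fall below the truth as above it, and a large gain with comparable specificity can be taken as real.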